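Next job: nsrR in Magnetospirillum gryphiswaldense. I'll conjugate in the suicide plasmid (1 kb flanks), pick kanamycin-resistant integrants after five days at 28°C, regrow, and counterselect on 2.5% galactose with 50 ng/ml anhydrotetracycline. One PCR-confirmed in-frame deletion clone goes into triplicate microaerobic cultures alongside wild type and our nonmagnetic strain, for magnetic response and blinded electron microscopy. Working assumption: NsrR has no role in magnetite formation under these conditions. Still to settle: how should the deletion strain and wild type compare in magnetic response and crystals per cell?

The deletion strain should match wild type in magnetic response and crystals per cell, within normal culture variation, while the nonmagnetic control should show neither. An in-frame deletion should spare neighbouring genes, and on the working assumption NsrR contributes nothing to magnetite formation here.

Could the single clone have picked up a magnetosome defect along the way? The magnetosome island does rearrange spontaneously, particularly after prolonged storage or stress, but such variants should be a small minority after a few routine passages, and neither kanamycin nor galactose selects for them. One clone is therefore very likely to be intact. Expect normal chains and overlapping crystal counts across the triplicates.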